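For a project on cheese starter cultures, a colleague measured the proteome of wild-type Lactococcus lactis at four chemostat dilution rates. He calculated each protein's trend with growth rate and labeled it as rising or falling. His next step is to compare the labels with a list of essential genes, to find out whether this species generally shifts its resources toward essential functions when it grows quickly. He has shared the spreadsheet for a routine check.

I would hold off on the labels. Another laboratory's experiment could easily move a third or more of these proteins to the opposite column, through either noise or real differences in regulation. Any contrast between essential and other genes might then disappear or flip.

Replace each label with a number supported by several studies. Use every steady-state dataset for the wild type in which the fastest culture grows at least twice as fast as the slowest. Match the genes and convert to fractions of total protein copies. Keeping the studies apart, regress ln(fraction) on growth rate to get a slope k with standard error SE. Then take Σ(k/SE²)/Σ(1/SE²) for each protein measured in a majority of them. Precise slopes count most, but inspect the weights, because four points can line up by luck.

Correlate these values with essentiality. To judge whether there are enough data, reconstruct them from random subsets of conditions, about 100 times at each of several sizes. An association that has not reached a plateau is likely to be understated. The conclusion will describe the species averaged over environments, so growth in milk needs its own analysis.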